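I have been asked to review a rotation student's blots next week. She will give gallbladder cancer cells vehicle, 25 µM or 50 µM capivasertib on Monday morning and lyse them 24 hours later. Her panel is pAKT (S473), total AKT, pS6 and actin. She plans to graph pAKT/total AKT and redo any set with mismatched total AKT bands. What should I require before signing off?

I should talk to her before Monday. In this cell type, those doses for that long bring total AKT signal and pS6 down and push pAKT up, with no significant cost in viability. She could spend weeks redoing good treatments in pursuit of matching bands.

Her graph could mislead us too. If total AKT were to halve while pAKT stood still, the bar would double. I want each target plotted separately, as its ratio to actin in the drug lane divided by its ratio to actin in the vehicle lane. I'll also explain that a darker pAKT band is compatible with inhibition, since the drug blocks phosphorylated AKT.

Her panel needs pPRAS40, because pS6 can change for reasons besides AKT. Her first three independent sets, with viability wells beside them, can serve as pilots. They will show how both AKT bands behave in her line and give us numerical cutoffs.

My starting position will be to sign off on any set with even actin and with pS6 and pPRAS40 below vehicle. I will neither penalize a weaker total AKT band nor insist on one.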